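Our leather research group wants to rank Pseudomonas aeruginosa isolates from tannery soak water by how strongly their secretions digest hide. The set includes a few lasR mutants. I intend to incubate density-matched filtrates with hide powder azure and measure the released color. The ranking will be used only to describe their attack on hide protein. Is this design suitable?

It is, because hide is the very material you care about. You would need casein or elastin if you were judging protease loss from a lasR mutation, since hide misses that loss in some clinical backgrounds. You are drawing no such inference. A mutant that digests hide strongly belongs high on your list, whatever it does to other proteins.

Incubate all filtrates alike, subtract the reading of a heat-inactivated control, and use dilutions to confirm that you are in the responsive range. Then rank the isolates as planned, calling the result hide-degrading activity.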